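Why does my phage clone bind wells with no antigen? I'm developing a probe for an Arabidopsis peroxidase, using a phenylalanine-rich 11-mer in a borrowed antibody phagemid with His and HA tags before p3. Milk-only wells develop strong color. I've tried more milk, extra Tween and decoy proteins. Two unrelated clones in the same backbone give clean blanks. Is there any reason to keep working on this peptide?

Yes, because everything you have tried tests the peptide attached to the same long linker. A short aromatic peptide can stick to blocked wells in that setting and still be selective on a shorter attachment. Your unrelated clones clear the backbone by itself, but say nothing about its combination with your 11-mer.

Use inverse PCR to cut out the tags and any amber stop, so the construct reads signal peptide, your peptide, three alanines, p3. Detect with an anti-phage antibody. Resist adding a glycine-serine linker out of habit, and go longer only if peroxidase binding vanishes.

Now put old and new phage on one plate, at the same virion concentrations, in dilution series over peroxidase and milk alone. Include each backbone without peptide. If the milk signal drops and the peroxidase signal holds, carry on with the new construct. If the milk signal stays, look at binding to polystyrene or milk proteins, since shortening cannot cure an inherently sticky peptide.

This has not been established across many peptides or vectors, but that plate will tell you whether it applies to yours.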